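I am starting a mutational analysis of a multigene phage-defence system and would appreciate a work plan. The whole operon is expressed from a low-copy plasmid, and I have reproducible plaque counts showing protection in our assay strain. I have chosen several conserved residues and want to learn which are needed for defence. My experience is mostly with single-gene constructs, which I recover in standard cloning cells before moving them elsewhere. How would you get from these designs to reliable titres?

Settle the host first. Sequence the wild-type plasmid from your protected assay strain, and if it is intact, use that strain to receive every full-operon assembly. Standard cloning cells sometimes yield only defective defence operons, which would make dispensable residues appear essential. Selection against the active system is the likely cause, although the evidence is sparse and may not apply to yours.

1. Make and verify each substitution in a plasmid holding just the target gene. Your usual cells are fine if that gene is harmless alone.
2. Amplify the edited gene and two overlapping pieces covering the remaining operon plasmid. Gel-purify and join them, building wild type in parallel.
3. Introduce the reactions directly into the assay strain.
4. Sequence several plasmids end to end and bank good clones in that strain. If both mutant and wild type keep showing different defects, try another host promptly.
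5. Measure titres in biological triplicate, including wild-type, empty-vector and target-gene deletion controls. Report protection as the empty-vector titre divided by the test titre.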